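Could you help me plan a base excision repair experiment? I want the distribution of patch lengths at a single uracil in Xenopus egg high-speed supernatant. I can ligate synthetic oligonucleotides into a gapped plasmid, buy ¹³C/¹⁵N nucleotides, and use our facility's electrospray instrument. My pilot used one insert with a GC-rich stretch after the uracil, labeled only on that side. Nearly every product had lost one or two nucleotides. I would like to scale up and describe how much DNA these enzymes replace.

The most important change is to add a supercoiled substrate. Ligated plasmids are relaxed, which in this extract largely hides patches beyond two nucleotides. With negative supercoiling, longer patches can make up roughly two-thirds of products, so your pilot does not establish an enzymatic limit.

1. Design several downstream sequences, including GC-poor ones, which can give long patches even on relaxed DNA.
2. Build the heavy nucleotides into the lesion strand, so endogenous dNTPs cannot dilute the label. Label the 5′ and 3′ flanks in separate substrates. Most egg extract products also lose a nucleotide or two upstream, so your present design overcounts single-nucleotide repair.
3. Ligate, clean up with exonuclease, and split each preparation. Incubate half with DNA gyrase and ATP for about three hours at 37°C, and mock-treat half. Phenol-extract and precipitate both.
4. Confirm supercoiling on an intercalator-free or chloroquine gel. Ethidium shows closure but barely distinguishes the two closed forms.
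5. Assay both forms side by side, starting near 150 nM plasmid and 1.5 µg/µl extract protein. Leave the lesion uncut, because pre-incision favors single-nucleotide patches. Confirm completion with a time course, allowing about an hour, and try a second extract concentration.
6. Excise the labeled fragment and analyze it by negative-ion electrospray, using mass = charge × (m/z + 1.008). Each fully labeled purine replaced subtracts about 15 Da, and changing U to T adds 14 Da. Divide each product's peak height by the total for all repair products. Treat complete label loss as a minimum length.
7. Report every distribution with its topology, sequence and extract concentration.

The evidence for this effect is narrow, so let your paired reactions confirm it. Topology may alter protein assembly before incision releases the supercoils, but that is unproven, as is whether supercoiled plasmids better represent chromatin.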